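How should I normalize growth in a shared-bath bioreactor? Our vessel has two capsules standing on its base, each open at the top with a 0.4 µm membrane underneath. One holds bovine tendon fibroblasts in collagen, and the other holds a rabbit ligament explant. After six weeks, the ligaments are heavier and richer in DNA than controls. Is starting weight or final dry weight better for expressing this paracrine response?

Test the ligaments for bovine cells before normalizing anything. Over several weeks, fibroblasts may colonize a neighboring compartment despite fine membranes, and neither denominator removes the DNA and matrix they add.

Photograph each explant before rinsing, keep its surface layer, and run bovine-specific PCR, with source gel and unexposed ligament as controls. Confirm positives on sections with a species-specific probe, since free DNA also travels. Then compare growth with and without colonized vessels. Labs disagree about such crossover, and the evidence comes from inserts, so verify separation in your reactor before writing "paracrine."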